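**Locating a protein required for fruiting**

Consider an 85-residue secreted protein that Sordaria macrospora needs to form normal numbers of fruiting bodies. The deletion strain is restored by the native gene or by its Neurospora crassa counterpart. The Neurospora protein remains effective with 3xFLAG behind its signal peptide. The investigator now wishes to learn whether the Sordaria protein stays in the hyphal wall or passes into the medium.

The usual first move is to copy the tagging design and collect many transformants. This stakes everything on an untested molecule. The tag adds about 22 mostly charged residues, a quarter of the protein's length, and orthologs with the same function need not accommodate it equally. One may remain fully active while the other loses all activity yet arrives at its normal destination.

A sounder procedure allows for that outcome.

1. Build the intended fusion together with a shorter tag and a different insertion site. Retain the tagged Neurospora strain.
2. Pilot n = ln(0.05)/ln(1 − p) transformants per construct, rounded up, where p is the rescuing fraction of untagged transformants. For p = 0.5, five give at least a 95% chance of a rescuer if the fusion is equally active.
3. Count fruiting bodies alongside wild type, deletion and untagged complement. Abandon constructs that are secreted intact but repeatedly fail.
4. If no native fusion works, image the Neurospora fusion and identify it as a surrogate.
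5. Immunoblot wall, medium and intracellular fractions for untagged Sordaria protein, including compartment and rupture controls.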